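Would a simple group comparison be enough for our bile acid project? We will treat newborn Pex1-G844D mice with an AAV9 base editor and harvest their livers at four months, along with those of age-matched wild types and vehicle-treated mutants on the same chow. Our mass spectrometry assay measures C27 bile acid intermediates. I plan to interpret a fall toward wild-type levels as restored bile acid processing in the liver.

Yes, that comparison is enough. The readout that makes a recovering liver look untreated is C26:0-lysophosphatidylcholine, which stays elevated for months after this therapy. You are measuring liver C27 intermediates, and those normalize, because corrected hepatocytes both produce and process them.

Quantify them against internal standards, express them per gram of liver, and compare the three groups with each mouse as one replicate. If the treated animals fall toward wild type, report improved bile acid processing, and call it restored if they reach the normal range.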